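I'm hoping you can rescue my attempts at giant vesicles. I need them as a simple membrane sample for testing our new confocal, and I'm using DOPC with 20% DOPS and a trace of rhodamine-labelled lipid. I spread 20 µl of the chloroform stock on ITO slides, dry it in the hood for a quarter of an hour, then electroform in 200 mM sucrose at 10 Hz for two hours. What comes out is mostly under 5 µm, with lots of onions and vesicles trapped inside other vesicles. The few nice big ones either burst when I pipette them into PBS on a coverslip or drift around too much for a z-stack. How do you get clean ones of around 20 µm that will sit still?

Your film is probably too thick, which gives onions, and the bursting is most likely from contact with bare glass. I'd change the following:

- Spread 5 to 10 µl of 1 mg/ml lipid thinly over a few square centimetres, then dry under vacuum for an hour to remove residual chloroform.
- Electroform in your 200 mM sucrose at 10 Hz, ramping to about 1 V RMS per mm of gap. After two hours, give 30 minutes at 2 to 4 Hz to detach the vesicles.
- Coat the coverslip with 1 mg/ml BSA or casein for 20 minutes, then rinse.
- Replace PBS with about 210 mM glucose. PBS is osmotically mismatched and encourages rupture, whereas sucrose-filled vesicles sink gently in glucose.
- Transfer with a cut tip, dilute about tenfold, seal the chamber with a spacer to stop evaporation currents, and wait 15 minutes.

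If they're still small, run pure DOPC with your dye alongside. Charged lipid hinders electroformation, and you don't need it to test a confocal. If that also fails, check the voltage at the slides and try fresh lipid, or switch to swelling on a dried PVA film.

For completely still z-stacks, include 0.1 to 1% biotinylated lipid and tether to biotin-BSA and streptavidin.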